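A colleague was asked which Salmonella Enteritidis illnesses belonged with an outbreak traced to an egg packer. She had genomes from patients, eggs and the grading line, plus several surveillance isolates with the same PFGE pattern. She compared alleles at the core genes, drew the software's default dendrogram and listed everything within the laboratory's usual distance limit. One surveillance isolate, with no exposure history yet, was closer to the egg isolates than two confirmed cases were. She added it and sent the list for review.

That addition needs more support. A lineage can reach several unconnected producers, so an unrelated isolate may be fewer alleles from outbreak members than they are from each other. A cutoff admits it. If the dendrogram is UPGMA, it can repeat the error, because it assumes equal evolutionary rates and joins a close outsider before a divergent member.

She should add an outgroup, such as the same sequence type with another PFGE pattern, and build a rooted neighbor-joining tree, which allows unequal rates. The input should be combined assembly-based and assembly-free calls, or assembly-based calls alone, with missing loci ignored pairwise. The isolate belongs provisionally only if it falls within the clade holding the packer's isolates and linked cases.

However small the distance, she should then confirm with whole-genome MLST or SNPs and obtain the exposure history. The evidence for this approach is limited and comes from Listeria, so she should also check that known unrelated Salmonella isolates fall outside her clade.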